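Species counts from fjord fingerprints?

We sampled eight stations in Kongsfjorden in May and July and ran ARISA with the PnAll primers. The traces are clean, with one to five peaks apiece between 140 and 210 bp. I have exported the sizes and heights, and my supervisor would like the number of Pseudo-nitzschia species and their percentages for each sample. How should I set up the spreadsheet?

Add an identity column, and let only confirmed Pseudo-nitzschia peaks into your counts and totals. These primers perfectly match Fragilariopsis oceanica, a common Arctic diatom that gives 190 bp. Counting that peak turns one real species into two, and if it carries half the signal, it halves every true percentage.

Correct your sizes against sequenced products, keeping 1 bp bins. Label 142 as P. pungens, 147 as P. obtusa, 150 and 151 as P. seriata, 168 as P. delicatissima, 178 as P. arctica and 180 as P. granii. P. australis also gives 150. Verify this list for Svalbard by sequencing your common peaks. Label 190 as F. oceanica and anything else as unassigned, since it could be another genus.

Richness is the number of confirmed species, with P. seriata counted once. Adding unassigned peaks gives an upper estimate. Each percentage is 100 × species height ÷ summed confirmed heights. Show F. oceanica and unassigned signal separately as shares of the whole trace. Finally, recalculate with unassigned peaks in the denominator, and sequence any that alter your conclusions.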